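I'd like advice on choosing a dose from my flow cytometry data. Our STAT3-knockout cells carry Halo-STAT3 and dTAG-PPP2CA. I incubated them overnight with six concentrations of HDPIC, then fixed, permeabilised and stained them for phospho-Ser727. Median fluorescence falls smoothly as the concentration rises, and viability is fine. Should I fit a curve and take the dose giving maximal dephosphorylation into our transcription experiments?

First check that STAT3 is still there. Chloroalkane bridges, including HDPIC, can deplete a Halo-tagged target without dephosphorylating it, which would produce the same curve.

Repeat the titration, co-staining for total STAT3, in cells with matched levels of active PPP2CA, inactive H118Q or dTAG alone. Subtract background and calculate phospho/total per cell. Choose a dose only if that ratio drops specifically with active enzyme.

If both stains dim together in every line, retag STAT3 with bromoTAG and retest using non-covalent BDPIC. The same enzyme may work through another bridge, but each pairing needs checking.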